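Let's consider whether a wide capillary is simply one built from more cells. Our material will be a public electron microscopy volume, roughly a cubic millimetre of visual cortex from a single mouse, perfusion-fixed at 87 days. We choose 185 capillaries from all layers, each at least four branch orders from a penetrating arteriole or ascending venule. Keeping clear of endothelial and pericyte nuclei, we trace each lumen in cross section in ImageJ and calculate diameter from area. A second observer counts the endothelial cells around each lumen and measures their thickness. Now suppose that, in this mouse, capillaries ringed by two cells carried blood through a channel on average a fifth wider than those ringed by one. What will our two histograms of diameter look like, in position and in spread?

We should see two broad, overlapping histograms, with the two-cell histogram centred roughly a fifth further to the right. If one-cell capillaries average 3.5 µm, for illustration, two-cell capillaries will average about 4.2 µm. Capillary diameters range over a few micrometres, so a shift of 0.7 µm should leave plenty of wide one-cell vessels and narrow two-cell ones. The difference in means does not fix the spreads, although similar proportional variation would make the two-cell histogram slightly broader.

We might wonder whether a difference present in life survives perfusion and embedding. Preparation changes vessel pressure and shrinks tissue, so our absolute diameters need not match the living ones. To erase the difference, however, it would have to narrow two-cell vessels by an extra sixth relative to their one-cell neighbours. Both classes lie in the same block, went through the same processing, and sit beyond the most contractile branches near the arterioles. We therefore expect largely shared scaling, which preserves their ratio. By tracing cross sections and avoiding nuclei, we also keep elongated profiles and local bulges out of the comparison.

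With a standard deviation of roughly 0.8 µm and reasonably balanced classes, 185 vessels would give a standard error near 0.12 µm for the difference, making the shift easy to detect. In this mouse, we would find that two-cell capillaries are clearly wider on average, while cell number leaves much of the variation in width unexplained.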